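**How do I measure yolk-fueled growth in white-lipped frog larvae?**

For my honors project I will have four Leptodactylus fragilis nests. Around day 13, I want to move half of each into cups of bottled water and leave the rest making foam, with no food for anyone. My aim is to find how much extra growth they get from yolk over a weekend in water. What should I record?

**Best answer:** The usual approach is to credit any size gap to yolk, but that assumes unfed means fasting. Two days in clean-looking water leaves these larvae with brown-packed guts, traces of feces and no visible yolk, while the smaller foam-makers stay yolk-filled. They probably swallow something, which might supplement the growth that faster yolk use probably provides.

Alongside size, photograph both groups' undersides at transfer and during the weekend, noting yolk and other contents separately. If you see material you cannot explain, list both yolk use and incidental feeding as possible contributors.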